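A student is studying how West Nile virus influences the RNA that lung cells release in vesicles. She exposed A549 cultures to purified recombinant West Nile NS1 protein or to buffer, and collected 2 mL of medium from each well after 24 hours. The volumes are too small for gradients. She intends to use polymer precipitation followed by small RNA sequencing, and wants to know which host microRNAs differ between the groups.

Start with what can enter the pellet. A polymer collects particles fairly indiscriminately, so:

Pellet RNA = vesicle RNA + other extracellular host RNA + virion-associated RNA.

In a flavivirus-infected culture, the last term appears on only one side of the comparison. It consumes reads and may include host RNA that cannot be filtered out. That is when it pays to heat the medium at 56°C with RNase A present, opening the fragile virions for digestion while surviving vesicles protect their cargo.

These cells, however, received a purified protein. No viral genome entered them and no virions were assembled, so the last term is zero in both groups. Heating would risk losing cargo with no virus to remove.

She should therefore proceed as intended. She clarifies the medium, adds the polymer according to the manufacturer's directions, drains the pellet and extracts its RNA, handling both groups alike. She then sequences the libraries and compares normalized counts across biological replicates. Because the second term remains, she describes the material as a mixed vesicle preparation, as with any precipitation.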